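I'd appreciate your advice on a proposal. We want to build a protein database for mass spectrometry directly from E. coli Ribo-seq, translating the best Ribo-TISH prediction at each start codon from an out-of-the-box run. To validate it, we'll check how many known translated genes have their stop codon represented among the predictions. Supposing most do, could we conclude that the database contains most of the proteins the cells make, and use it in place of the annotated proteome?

What stands out is that your validation checks only where each protein ends. With those settings, Ribo-TISH often calls short ORFs inside E. coli genes, and every in-frame one shares the gene's stop. Your check could pass with a database full of C-terminal scraps, leaving peptides from the rest of each protein unmatchable. It cannot support your conclusion.

Before building the database, I would do the following.

1. Pair translated coding regions with calls using `bedtools intersect -wa -wb -s -f 0.7 -r -a genes.bed -b predictions.bed`, which demands 70% coverage each way.
2. Since frame determines the protein, keep pairs that also share a stop. Divide the number of distinct genes by the reference total.
3. Repeat at 0.01 and 0.9, and calculate your stop-only score. A stop-only score well above the 70% result is rewarding wrong-length entries.
4. If many genes pass only loosely, examine several for short nested calls.

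This scoring won't lengthen fragments or verify N-termini. Base the proposal's claim on the 70% result, and keep the annotated proteome if that result is low.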